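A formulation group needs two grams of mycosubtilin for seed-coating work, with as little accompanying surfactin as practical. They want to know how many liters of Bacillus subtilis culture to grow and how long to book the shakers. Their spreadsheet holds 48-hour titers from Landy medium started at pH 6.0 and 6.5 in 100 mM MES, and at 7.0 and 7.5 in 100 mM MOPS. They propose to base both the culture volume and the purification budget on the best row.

A quick estimate could select the wrong pH, call for too much culture and understate the surfactin to be removed.

A titer is accumulated production minus loss. For product concentration P, dry biomass concentration X, specific production rate q and loss rate L, dP/dt = qX − L. The rate q depends on pH, culture age and buffer. MES at 100 mM can leave roughly a sixth as much mycosubtilin as MOPS. Because the spreadsheet changes buffer and pH together, it cannot separate their effects. The remedy follows from this.

1. Hold the buffer constant. Repeat the screen in triplicate with only 100 mM MOPS (20.9 g/L free acid), adding an unbuffered control. A blend would expose every culture to MES. Set each complete medium's pH at growth temperature, then filter-sterilize.

2. Calculate the cost in drift. The deprotonated fraction is f = 1/(1 + 10^(pKa − pH)). For buffer concentration C, differentiating C × f with respect to pH gives the capacity, 2.303 × C × f × (1 − f). With pKa 7.2, this is about 32 mM per pH unit at 6.5, which is workable, but only 13 at 6.0. Holding 6.0 requires a titrated reactor.

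3. Follow the time course. Surfactin can accumulate mostly after two days, while mycosubtilin losses can overtake production. Record both, with pH and biomass, every 12 hours for 72 hours or more, until neither is rising.

4. Select pH and harvest jointly. Compare titer, product ratio and net specific productivity, ΔP/(mean X × Δt), against the measured pH curves. Normal growth with less product than the unbuffered control points to the buffer.

5. Size the job. Liters required equal 2,000 mg divided by the product of harvest titer in mg/L and fractional recovery. Book shakers and budget surfactin removal for that same harvest time.

Support for the MES effect is limited, so check its size in this strain with both buffers at pH 6.5 instead of rescaling the old titers.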